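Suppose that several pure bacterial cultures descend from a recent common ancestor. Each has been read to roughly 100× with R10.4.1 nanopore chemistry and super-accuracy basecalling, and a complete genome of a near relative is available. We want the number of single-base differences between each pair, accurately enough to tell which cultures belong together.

A measured distance is d(A,B) = the number of sites in a candidate set S where A and B have different confident bases. It therefore depends on both S and the base assignments.

Clair3's `--haploid_precise` can damage both, since it deletes anything judged heterozygous, including some well-supported SNPs. If some carriers lose a SNP and are scored as reference, false differences appear. Recounting reads repairs that. If all carriers lose it, the site leaves S, where recounting cannot reach it. Enlarging S with every heterozygous call introduces more mistakes than it corrects.

Hence let S = Clair3 sites ∪ BCFtools sites, across all cultures, after filtering each caller separately. Read every culture's base directly from its alignment, using N unless both strands give the same clear majority.

A blanket repeat mask also shrinks S, so preserve repeats with unique alignments and typical depth.

This construction is reasoned, but not benchmarked. Begin with mapping, test it and assembly against Illumina for your species, and revisit borderline clusters in polished assemblies, because either route can be the better one.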